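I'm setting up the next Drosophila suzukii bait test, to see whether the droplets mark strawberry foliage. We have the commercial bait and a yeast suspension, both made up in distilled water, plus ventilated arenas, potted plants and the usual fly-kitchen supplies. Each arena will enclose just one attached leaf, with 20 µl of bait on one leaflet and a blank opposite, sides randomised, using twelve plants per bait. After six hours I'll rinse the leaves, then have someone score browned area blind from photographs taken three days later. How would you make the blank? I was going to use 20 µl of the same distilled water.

Distilled water does a few things to a leaf besides standing in for bait. It wets the cuticle, may leach a little solute, and briefly gives fungal spores a moist site. A single 20 µl drop left for six hours is unlikely to brown an intact, waxy strawberry leaflet, and it leaves essentially no mineral deposit. Both baits are made up in that same water, so any effect of the water itself belongs in the blank.

The baits may bring sugars, acids, salts and yeast metabolites, which concentrate as the drops dry. They may also spread further or stay wet longer than water. Any of these could injure tissue, but each is part of what a bait droplet does to foliage, which is what you want to measure. Adding sucrose or vinegar to match osmolarity or pH could make the blank cause the same injury and hide a real effect. Other fly-kitchen supplies, such as propionic acid, ethanol or detergent, could mark the leaf in their own right.

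The arena could raise humidity or rub the leaf, but it is ventilated, both leaflets share it, and sides are randomised. Keeping the leaf attached avoids browning from excision. Volatiles or a systemic response could reach the opposite leaflet, though neither is likely to produce a discrete spot under the water drop. Rinsing removes soluble coloured residue that might be mistaken for damage, and any bait that it carries across is dilute and in contact only briefly. The three-day wait lets injured tissue brown, while blind scoring and twelve separate plants per bait give you a fair paired comparison.

Use 20 µl of the same distilled water, just as you planned.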